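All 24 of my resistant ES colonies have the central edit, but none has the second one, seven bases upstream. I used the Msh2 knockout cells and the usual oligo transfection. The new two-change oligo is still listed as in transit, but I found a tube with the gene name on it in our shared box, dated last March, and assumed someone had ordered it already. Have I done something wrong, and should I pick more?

Most likely you used an older oligo carrying only the central change. Your two-change order hasn't arrived, and a tube from last March could easily belong to an earlier experiment. That would explain all 24 colonies, so don't pick more yet. It's an easy mix-up, and your transfection and selection evidently work.

Match the tube's order number to its specification sheet or the lab's order history, or ask its owner, and read the sequence at the upstream position. If the second change isn't there, you have your answer. Freeze two or three clones as single-edit controls, and keep the cells ready to repeat the same protocol when your oligo comes. Check its sequence on arrival and sequence about a dozen colonies to start.

Only if the old tube does contain both changes, or the new oligo also gives mostly single edits, would I suspect the design. Cells can trim an oligo, losing an outer change while selection keeps the central one. In that case, if the outer change is in the oligo's 5′ arm, order a version with the three linkages immediately 3′ of it made phosphorothioate, to resist cutting between the two changes.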